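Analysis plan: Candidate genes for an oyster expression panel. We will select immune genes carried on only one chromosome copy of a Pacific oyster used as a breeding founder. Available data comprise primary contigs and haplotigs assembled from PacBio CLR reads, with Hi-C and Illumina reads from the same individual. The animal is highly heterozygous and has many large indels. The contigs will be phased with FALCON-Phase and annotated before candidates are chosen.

The candidate list depends chiefly on keeping haplotigs whole. Default placement retains only their aligned spans, so mincing can discard tens of megabases of unaligned ends, including the haplotype-specific genes we want. Chaining alignments cannot recover anything beyond the outermost match.

1. We will establish baseline completeness with Merqury. Missing read k-mers at half the homozygous depth indicate missing heterozygous sequence. If these are plentiful, we will consider assembling their reads with SPAdes and adding contigs of at least 500 bp and 10× coverage, accepting extra fragments and duplicates.

2. We will run purge_dups with cutoffs from our depth histogram, using short reads if they separate the peaks better. We will purge the resulting haplotigs again, rename them after their primaries, and record length and k-mer completeness.

3. Unless a default run loses little, we will edit the script that converts alignments into placements. Every placed haplotig will start at zero and end at its full length. Its alignment will still determine its location on the primary.

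4. We will rerun placement and mincing, compare total minced length with the combined input, and account for unplaced haplotigs separately. We will then map Hi-C reads and phase.

5. We will emit pseudohaplotypes for scaffolding and annotation, but call differences by aligning unzip-style haplotigs to the phased primary assembly. Pseudohaplotypes copy primary sequence wherever a haplotig is lacking, so hemizygous genes could appear homozygous.

6. We will repeat Merqury on both phases together, requiring almost no growth in the missing heterozygous peak. We will also check duplicated k-mers and BUSCO genes within each phase.

7. A gene will enter the panel only when read depth and breakpoint-spanning reads confirm its absence from one haplotype, because incomplete contigs also mimic loss.

Support for the edit is limited and concerns retention. We will treat the position and phase of retained ends as provisional.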